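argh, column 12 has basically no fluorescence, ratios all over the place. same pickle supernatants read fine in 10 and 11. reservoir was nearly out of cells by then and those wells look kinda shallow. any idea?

Column 12 almost certainly got few or no cells because the tips drew air as the reservoir ran dry. That explains the shallow wells, and the wild ratios are just background divided by background.

Exclude that column and redo it in fresh wells with untreated and positive controls, since topping up would leave the volumes and timing off. If 10 and 11 are replicates of the same samples, those two will do for a screen, provided their volumes and raw counts look normal.

Next time, make 2 to 3 mL of extra suspension and glance at the tip levels before dispensing.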